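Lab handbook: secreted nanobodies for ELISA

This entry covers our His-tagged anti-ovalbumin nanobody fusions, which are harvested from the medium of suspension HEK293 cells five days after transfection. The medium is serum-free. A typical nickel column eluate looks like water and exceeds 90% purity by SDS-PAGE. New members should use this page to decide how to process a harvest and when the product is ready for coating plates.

Use the standard imidazole procedure. An extra wash with 1% lauryldimethylamine N-oxide (LDAO) is intended for proteins from Pichia, where methanol-induced cultures can leave yellow pigment attached to an apparently pure product. These fusions come from mammalian cells, so that source of pigment is absent and the wash has no purpose.

1. Centrifuge and filter the harvest, because debris clogs the column.
2. Dialyze into PBS, because components of the medium can interfere with nickel binding.
3. Apply the sample to Ni-NTA by gravity, allowing time for the tag to bind.
4. Rinse with 20 bed volumes of 20 mM Tris, 150 mM NaCl and 20 mM imidazole at pH 8.0, which displaces weakly attached host proteins.
5. Recover the fusion by increasing imidazole to 300 mM, which outcompetes the tag.
6. Desalt into PBS, so that imidazole does not carry into later work.
7. Check a gel and test ovalbumin binding, since purity alone does not establish function.

Release the batch when it shows the expected band and normal binding. No further cleanup is required.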